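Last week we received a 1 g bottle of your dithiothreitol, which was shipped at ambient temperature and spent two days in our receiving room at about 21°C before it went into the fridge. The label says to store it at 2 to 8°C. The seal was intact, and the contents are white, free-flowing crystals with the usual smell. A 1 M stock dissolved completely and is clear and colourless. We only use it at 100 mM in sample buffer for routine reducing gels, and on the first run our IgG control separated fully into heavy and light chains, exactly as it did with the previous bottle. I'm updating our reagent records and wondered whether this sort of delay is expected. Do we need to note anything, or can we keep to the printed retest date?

You can keep to the printed retest date. Solid DTT tolerates short periods at room temperature, which is why it is commonly shipped ambient, and two extra days at 21°C in a sealed bottle is no concern. The 2 to 8°C on the label is for long-term storage. Your IgG control also shows that it does the job you need.

For your records, something like this is enough: "Shipped ambient and held two days at about 21°C before refrigeration. Seal intact, appearance and solubility normal, IgG control fully reduced. Accepted with original retest date." Add the lot number and the dates received and opened.

Moisture matters more from here, so let the bottle reach room temperature before opening it and recap it tightly. The solution is much less stable than the solid, so keep your 1 M stock in small aliquots at -20°C and add it to sample buffer on the day.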